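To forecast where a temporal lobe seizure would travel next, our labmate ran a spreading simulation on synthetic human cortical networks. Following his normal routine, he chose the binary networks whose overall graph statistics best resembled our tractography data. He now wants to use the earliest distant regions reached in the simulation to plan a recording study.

Those destinations depend on long connections, which his selection barely tested. The distribution score max(KS) reacts more when short edges are moved to positions of similar length, although moving long edges shifts hubs more. A good fit can therefore route activity to the wrong lobe. He should count the empirical edges longer than about 90 mm, calculate what fraction each synthetic network contains, and check degree rank correlation across regions. If these fall well below the agreement between real individuals, he should base the forecast on the measured connectome.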